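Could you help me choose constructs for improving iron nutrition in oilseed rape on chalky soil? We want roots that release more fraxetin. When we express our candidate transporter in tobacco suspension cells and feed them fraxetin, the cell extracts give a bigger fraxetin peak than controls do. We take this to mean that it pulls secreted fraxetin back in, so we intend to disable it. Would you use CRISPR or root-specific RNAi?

Your peak covers only free fraxetin, which tobacco cells rapidly convert to stored glycosides. Cells making an exporter can show more of the free compound while holding far less overall, so you could be about to disable the secretion route you want.

Before ordering either construct, repeat the feeding and sum fraxetin and its glycosides, in moles, separately for cells and medium. Confirm comparable recovery between lines. If the cells' share of the combined total rises above the control's, proceed with disruption. If the total shifts into the medium, test overexpression instead.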